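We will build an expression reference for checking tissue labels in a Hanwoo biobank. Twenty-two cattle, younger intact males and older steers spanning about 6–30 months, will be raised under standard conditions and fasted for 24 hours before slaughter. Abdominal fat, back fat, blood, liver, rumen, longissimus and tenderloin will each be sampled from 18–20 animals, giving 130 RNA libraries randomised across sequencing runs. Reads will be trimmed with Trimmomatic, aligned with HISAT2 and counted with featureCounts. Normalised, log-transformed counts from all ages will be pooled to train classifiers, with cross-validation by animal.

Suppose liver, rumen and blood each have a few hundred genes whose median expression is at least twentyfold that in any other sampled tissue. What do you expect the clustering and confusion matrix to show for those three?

Let's picture a liver cell in a six-month-old bull and another in a thirty-month-old steer. They experience different hormones and diets, and adjust their steroid and lipid metabolism accordingly, but both keep making albumin and apolipoproteins. For age or castration to blur tissue identity, we would need it to erase twentyfold gaps, over four log2 units, across much of a set of hundreds of genes. A few genes may move that far, but the whole programme will not. Even the rumen, which changes greatly around weaning, is already fermenting and keratinised by six months.

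Now we follow those cells through fasting and slaughter. The liver turns towards fat oxidation, the rumen lining receives fewer fatty acids, and blood leukocytes encounter stress hormones. After circulation stops, cells awaiting collection become hypoxic, induce stress genes and slowly lose RNA. With ordinary prompt preservation, their abundant identity transcripts remain. Blood trapped in liver or rumen adds some blood RNA, but far too little to displace the organ's own signature.

We should therefore see three tight, well-separated clusters, with any age or castration structure lying within each tissue. In cross-validation by animal, all or nearly all of the 18–20 samples per tissue should fall on the diagonal, giving precision and recall at or near 100%. Errors should instead concentrate between the two fat depots and between the two muscles. If a liver, rumen or blood sample lands elsewhere, we should first suspect a label swap, contamination or a poor library.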